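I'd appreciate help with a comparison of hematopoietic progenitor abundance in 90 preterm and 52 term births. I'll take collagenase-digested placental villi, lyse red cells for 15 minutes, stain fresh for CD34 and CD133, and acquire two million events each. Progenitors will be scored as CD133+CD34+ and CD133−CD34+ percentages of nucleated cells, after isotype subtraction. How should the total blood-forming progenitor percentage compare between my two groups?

Collagenase releases cells from the whole villus, including its dense fetal capillaries, whose endothelium is strongly CD34-positive. These cells should greatly outnumber blood-forming progenitors, so your CD133−CD34+ gate will be largely endothelial. The CD133+CD34+ gate may be richer in progenitors, but can also include immature endothelial cells. Isotype subtraction won't help, because this staining is specific.

The contamination also differs between groups. Villous capillaries expand considerably towards term, so the summed percentage could well be higher in term placentas even if true hematopoietic progenitors are more frequent preterm. Gestational biology makes a higher preterm frequency plausible, but this panel cannot establish its direction or size.

Add CD45 and a viability dye, and count live, single CD34+CD45-dim cells with low side scatter before splitting them by CD133. CD144 or CD146 will help exclude endothelium, whereas CD31 is also present on progenitors. Report cells per gram as well as percentages, and confirm blood-forming capacity with colony assays on a few sorted samples. Without those markers, describe the result only as total CD34+ cells.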